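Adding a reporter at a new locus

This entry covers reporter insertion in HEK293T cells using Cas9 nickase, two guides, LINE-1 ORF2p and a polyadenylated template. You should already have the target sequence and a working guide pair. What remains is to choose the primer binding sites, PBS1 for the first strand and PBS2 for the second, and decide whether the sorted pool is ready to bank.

Make both sites about 30 nt long, and inspect the PBS1 junction most closely.

1. Resist the short sites used in prime editing. ORF2p binds poly(A) and accepts mismatches, apparently allowing priming on the tail. A 13 nt PBS1 can leave half its junction reads faulty. Around 30 nt gives roughly 80% clean reads with comparable yield, while 50 nt sacrifices yield.

2. Sequence the junctions separately in independent experiments. Neither fluorescence nor a nearly perfect PBS2 junction reveals PBS1 errors.

3. Calculate indel-free reads over all quality-passing reads. Retain products tens of bases longer or 40–80 bp shorter, because tight size selection inflates accuracy.

4. Align common errors to the whole RNA. Sequence from between PBS1 and the tail suggests tail priming, so try a longer PBS1. Count deletions separately, and try other guides if they persist.

5. Recheck both ends after any redesign and obtain spanning long reads, since payload can be lost beside PBS2.

6. Bank according to measured accuracy and insertion rate, because these lengths have little testing across loci.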